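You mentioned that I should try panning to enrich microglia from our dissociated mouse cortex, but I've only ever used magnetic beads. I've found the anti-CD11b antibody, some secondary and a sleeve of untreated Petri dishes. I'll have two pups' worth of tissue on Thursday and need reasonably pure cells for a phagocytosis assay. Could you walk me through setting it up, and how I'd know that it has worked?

Coat the dishes on Wednesday, and check that your secondary is unconjugated and recognises the primary's host (rat for clone M1/70).

- Cover two 10 cm dishes with 10 ml each of secondary, at about 6 µg/ml in sterile 50 mM Tris, pH 9.5, overnight at 4°C.
- On Thursday, rinse three times with PBS. Add anti-CD11b at about 1 µg/ml in PBS with 0.2% BSA for two hours at room temperature, then rinse again. Never let them dry.
- Filter your suspension and pan for 20 minutes at room temperature, swirling halfway. Longer incubations let contaminants stick. Pass unbound cells to the second dish to catch stragglers.
- Wash gently six to ten times, until floating cells are gone.
- Trypsinise for up to 10 minutes at 37°C, quench and pipette off. Microglia cling hard, so check what remains.

You should see scattered, firmly attached cells after washing. Stain a replated coverslip for Iba1 and DAPI, aiming for at least 90% positive, and expect perhaps 100,000 cells or fewer. Poor purity usually means insufficient washing, while little binding suggests a coating problem.

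Let the cells recover at least overnight, because trypsin and anti-CD11b can affect phagocytic receptors. Keep the unbound fraction on ice so that you can fall back on your beads.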